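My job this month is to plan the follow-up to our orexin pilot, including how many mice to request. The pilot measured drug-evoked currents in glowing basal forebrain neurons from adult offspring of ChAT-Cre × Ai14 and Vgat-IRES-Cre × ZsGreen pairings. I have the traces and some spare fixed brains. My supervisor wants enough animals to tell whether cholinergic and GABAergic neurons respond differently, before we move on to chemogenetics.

A power calculation needs a difference and a variance, and both depend on which cells went into each group. The green group worries me. A reporter cross retains a mark from Cre made at any stage of life, and with Vgat that can include anywhere from over half to nearly all cholinergic neurons here. Such mixing could shrink the apparent difference and distort the variance.

I am more comfortable with the red group, since ChAT crosses ordinarily label cholinergic cells almost exclusively and virus would do no better. Still, findings are inconsistent across labs, so I need evidence from our colony.

1. I will stain the spare brains for ChAT and calculate double-positive cells over reporter-positive cells where we recorded. I want 95% or above in the ChAT cross, and will discard any animal with clear off-target labeling. In the Vgat cross, that ratio estimates contamination.
2. For a new GABAergic pilot, I will order AAV10-hSyn-DIO-mCherry at a few times 10^12 genome copies per ml. Given to adults, it should mark very few cholinergic cells.
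3. After testing atlas coordinates with a trial injection, I will put about 30 nl into one hemisphere of eight-week-old Vgat-IRES-Cre mice, including histology spares, and of Cre-negative littermates.
4. Four weeks on, I will check Vgat mRNA by in situ hybridization and repeat the ChAT stain. Label in the Cre-negative mice would mean lowering the titer or replacing the batch.
5. When those checks pass, I will prepare 250 µm coronal slices in cold NMDG solution, record clear of the track, and confirm identities from biocytin fills.
6. I will estimate variability from per-mouse averages of verified cells, then calculate the animals needed for the smallest difference we care about.

The later chemogenetic work will also need virally labeled controls, so that both arms draw on one population.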